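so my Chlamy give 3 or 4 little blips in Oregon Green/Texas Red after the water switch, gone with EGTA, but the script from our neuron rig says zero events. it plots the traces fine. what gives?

Most likely the script's neuron settings are rejecting your blips. Repeated brief elevations that disappear with EGTA fit a real Chlamy hypo-osmotic response, and since the traces plot properly, I'd go straight to the detection step.

The first suspect is the amplitude threshold. These spikes are only around 6% above baseline with your dyes, so a neuron cutoff of 10% or more would miss most. Try about 3%. Next is timing. A hardcoded frame rate, minimum duration, smoothing window or spike template can discard events of the wrong length or shape. Finally, check the baseline. Noise estimated over the whole trace includes the blips and any step at the switch, which inflates the threshold.

To tell these apart, take your clearest cell and plot the processed trace the detector actually uses, with its threshold on top. If the blips have vanished, reduce the smoothing. If they sit below the line, fix the cutoff or noise estimate. If they cross it, relax the duration and shape rules.

If the script is awkward to edit, use SciPy's find_peaks on the lightly smoothed ratio normalised to its pre-switch baseline, or a fitted one if it drifts. Start with a height of 1.03 and prominence around 0.03, keeping peaks that stay above 1.03 for at least two frames. Make sure that cutoff clears the noise, ideally by around four baseline standard deviations. Check against hand-scored cells and medium-to-medium switches, then lock the settings for all conditions. If your blips span only one or two frames, image faster next time.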